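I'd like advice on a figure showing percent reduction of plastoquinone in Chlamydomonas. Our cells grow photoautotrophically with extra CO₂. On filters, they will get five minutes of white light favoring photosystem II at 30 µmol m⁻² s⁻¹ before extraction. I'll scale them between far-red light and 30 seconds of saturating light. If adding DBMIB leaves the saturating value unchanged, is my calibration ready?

Your weak light can beat that reference. In a strain grown and illuminated like yours, it reduces roughly two-thirds of total plastoquinone, while brief saturation manages about half, DBMIB included.

Split every culture across two filters handled for equally long, saturating one and giving the other your five-minute treatment. If the latter is consistently more reduced, your reference is no maximum. Try leading the figure with F, plastoquinol divided by total plastoquinone, which requires no calibration lights. Then plot 100 × (F − F_far-red)/(F_saturating − F_far-red), and let the axis extend beyond 100.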